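Anyone measuring a vaccine vector in culture might assume that healthy-looking cells are uninfected. Some cell lines, though, barely change on infection, so counting damaged wells underestimates the dose.

Toeprinting, which finds obstacles to translation by detecting stalled ribosomes, also misses real cases, probably where ribosomes fall off the message. In each method, the event is counted only if something further happens.

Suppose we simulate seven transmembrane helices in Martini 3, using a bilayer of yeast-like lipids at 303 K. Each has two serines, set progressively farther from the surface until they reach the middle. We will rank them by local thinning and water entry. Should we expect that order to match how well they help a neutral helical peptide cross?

Here, too, detection hangs on a further event.

- Infection, a translation obstacle and a weakened membrane core are the things sought.
- Visible damage, a retained ribosome and a wet dimple are what must also occur.
- Normal-looking wells, blank lanes and dry helices are where positives can hide.

Suspect, then, that dry designs will rank too low. In Martini 2, midplane polar residues can ease crossing through tail depletion without water entry. Other labs' evidence is mixed, and Martini 3 can misrepresent the stability of transmembrane helices, so confirm that each stays inserted and cross-check the ranking in another force field.

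Alongside water, count tail beads within 0.5 nm of the midplane and 2.0 nm laterally, rechecking both cutoffs for these lipids. Prioritise depletion relative to polyleucine, then calculate barriers for the most depleted and wettest designs.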